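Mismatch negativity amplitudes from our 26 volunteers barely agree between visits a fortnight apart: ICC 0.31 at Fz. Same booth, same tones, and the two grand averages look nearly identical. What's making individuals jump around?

Most likely, each person's MMN is measured with too much noise relative to the real differences between people. Subtraction combines the noise of two averages, and the grand average hides this by pooling 26 volunteers. Your ICC is also imprecise, with a 95% interval of roughly -0.1 to 0.6.

The quickest check is to compare MMN amplitudes from odd and even trials within each visit, applying the Spearman-Brown correction. Poor agreement points to the first three causes below, while good agreement points to the fourth.

1. There may be too few clean deviants. Aim for at least 200 to 300 accepted per condition, and more for individual differences. Halving the noise takes four times as many trials.

2. The scoring may be fragile, especially if you pick peaks. Use mean amplitude in a fixed 40 to 50 ms window around the pooled grand average peak, averaged over Fz, FCz and their neighbours. Referencing to averaged mastoids usually enlarges the frontal response.

3. Your volunteers may be too similar, which lowers the ICC even with precise measurements. Suspect this if a Bland-Altman plot shows changes of only a few tenths of a microvolt. A broader sample helps, and the plot will also expose any outliers driving the result.

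4. Their state or the cap position may have changed. Match time of day, sleep, caffeine and nicotine, use a silent subtitled film, and measure cap placement. Check the biggest movers' raw EEG for drowsiness.

I'd rescore the existing data first, then plot reliability against trial count using random subsets. If it is still climbing at your full count, record longer next time, ideally with duration deviants, which tend to be among the more repeatable.

If it stays low, average across sessions or stick to group comparisons. At 0.31, averaging two visits only gets you to about 0.47, so improving each recording is the better investment.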